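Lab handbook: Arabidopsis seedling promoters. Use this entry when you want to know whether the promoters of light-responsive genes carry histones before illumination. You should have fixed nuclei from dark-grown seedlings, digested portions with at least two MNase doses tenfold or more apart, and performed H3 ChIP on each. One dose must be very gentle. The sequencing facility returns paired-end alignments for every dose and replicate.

1. Retain inserts under 140 bp as their own class, separate from those of 140–200 bp. Gentle digestion already cuts fragile nucleosomes short, so standard profiles show their sites as vacant.

2. Scale each class at each dose to counts per million of its own total. In combined profiles, intact nucleosomes drown out the scarce short pieces.

3. Call peaks from the gentlest dose's short class, because stronger doses destroy these particles.

4. Keep peaks with at least five fragments that either avoid ordinary nucleosomes (called from pooled 140–200 bp inserts) or show at least fourfold more normalized short than long signal at that dose. This removes debris from accessible nucleosomes.

5. Confirm that the short signal declines at stronger doses, since that decline is the evidence of instability.

6. Check that short-fragment count × repeat length / mappable genome size exceeds 1.3 at the gentlest dose. Shallow libraries miss particles.

Support comes mainly from flies and yeast, so verify that your seedling peaks sit within the mononucleosomal troughs.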